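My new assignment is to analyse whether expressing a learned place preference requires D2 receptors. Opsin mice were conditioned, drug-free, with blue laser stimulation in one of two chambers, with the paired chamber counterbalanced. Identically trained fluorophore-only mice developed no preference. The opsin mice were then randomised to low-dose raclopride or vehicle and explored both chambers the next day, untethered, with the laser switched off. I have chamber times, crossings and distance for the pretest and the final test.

Only the opsin mice got raclopride, so I should think about whether that leaves a gap. It would if I were measuring behaviour during light delivery. A drug that lowers activity can change the response to the light itself, and a nonspecific rise can then pass for a surviving optogenetic effect. That design needs opsin-free mice given the same drug and light.

Here, drug and light never coincided. Conditioning was drug-free, and the test had no laser. There was no response to light delivery for raclopride to alter. The fluorophore-only mice cover the stage at which light was used, in the state in which it was used. I can go ahead with the ordinary comparison of drug and vehicle.

First, I will check the tracking and apply the planned exclusion criteria without looking at treatment labels.

Second, I will calculate each mouse's preference in each session as time in the paired chamber minus time in the unpaired chamber. Its learning score is final preference minus pretest preference.

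Third, I will confirm that the vehicle group has a positive mean score, since there must be a preference for the drug to reduce.

Fourth, I will estimate mean score under raclopride minus mean score under vehicle, with a confidence interval, treating each mouse as one observation.

Fifth, I will inspect distance and crossings. A mouse that barely moves can accumulate time wherever it happens to stop, so marked immobility would limit what chamber time says about preference.

If the score is reliably lower under raclopride and the mice still sample both chambers, I will report that the drug reduces expression of the preference. If the raclopride group's score remains reliably positive, I will report that at least some preference survives this dose. Wide intervals will leave the matter open. I do not need an additional drugged, illuminated control group for this question.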